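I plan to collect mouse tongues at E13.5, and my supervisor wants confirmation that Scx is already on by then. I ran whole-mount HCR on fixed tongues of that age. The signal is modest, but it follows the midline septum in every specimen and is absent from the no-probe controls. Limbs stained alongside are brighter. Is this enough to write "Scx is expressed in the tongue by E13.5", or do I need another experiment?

That is enough, and your sentence is worded correctly.

Whole mounts of facial tissue cause trouble when an argument depends on seeing nothing. They can overlook a weak transcript at early stages, which pushes its apparent onset later and can put two genes in a false sequence. Had your tongues been blank, the bright limbs would have offered no reassurance, and you would have needed HCR on fresh-frozen sections.

What you have is reproducible signal in the tongue itself, at the very age you care about. Limited sensitivity could be hiding additional cells or earlier expression, but finding either would leave "by E13.5" true.

Show the stained and control tongues with identical acquisition and display settings, say how many embryos you examined and how you staged them, and name the preparation in the legend. Keep the word "by", since these images do not tell you when expression began. Describe the cells as Scx-positive unless other markers support calling them tendon precursors. You can then collect your tissue as planned.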